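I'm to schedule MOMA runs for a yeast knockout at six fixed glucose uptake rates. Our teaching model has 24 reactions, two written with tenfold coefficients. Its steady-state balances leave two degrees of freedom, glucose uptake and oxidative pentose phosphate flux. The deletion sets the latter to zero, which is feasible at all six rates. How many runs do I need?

MOMA adds up flux changes, and ours aren't all on one scale. Tenfold coefficients make a flux ten times smaller and cheaper to alter, which can steer a solver to a different route and even a different verdict on lethality. That is the reason for measuring distance in metabolite turnover.

But weights can only matter if there are alternatives to choose among. Fixing uptake uses one of my two degrees of freedom, and the deletion uses the other. Exactly one steady state remains, and any distance measure must return it. I'll schedule six ordinary MOMA runs on the model as written, and read growth from the biomass flux.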